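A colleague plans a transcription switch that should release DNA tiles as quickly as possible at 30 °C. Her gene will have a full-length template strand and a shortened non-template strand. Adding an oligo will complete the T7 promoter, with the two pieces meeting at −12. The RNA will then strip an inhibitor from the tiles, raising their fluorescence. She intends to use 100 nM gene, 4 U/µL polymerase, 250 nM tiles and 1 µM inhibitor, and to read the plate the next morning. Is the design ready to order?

She should swap the strands before ordering. Leaving the template whole seems sensible because the polymerase reads it, but doing so puts the nick in the non-template strand. At −12, that gives slower transcription and less RNA than a template nick, and at 30 °C the displacement triggered by the RNA takes about twice as long. That factor includes the lag and the downstream steps, so it is not a ratio of transcription rates.

The revised plan has five steps.

1. Order a continuous non-template strand and a template strand that stops at the −12 junction. Make the activating oligo the missing upstream part of the template strand.
2. Order the original design too, for comparison, along with an intact promoter. All three should encode the same transcript.
3. Set them up side by side at the planned concentrations, using one batch of polymerase. Include each switchable gene without its activator to reveal any background signal.
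4. Start the switches with equimolar activator, here 100 nM, and record fluorescence throughout. A reading the next morning is not enough, because fast and slow reactions look alike once both have saturated.
5. For each curve, note the delay before the signal rises and the time at which half the tiles are free.

With her loads, she should expect a half-time of roughly an hour from the template nick and about two hours from her original design. Other loads will give other times, although the non-template nick stays the slower one at low gene or polymerase levels. The template-nicked gene should be about as fast as the intact one. That expectation rests on different transcripts and reporters, so her intact control will show whether there is a small cost.

If the two nicks match with her transcript, she can tune timing through gene concentration. Otherwise, she should build the switch with the nick in the template strand.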